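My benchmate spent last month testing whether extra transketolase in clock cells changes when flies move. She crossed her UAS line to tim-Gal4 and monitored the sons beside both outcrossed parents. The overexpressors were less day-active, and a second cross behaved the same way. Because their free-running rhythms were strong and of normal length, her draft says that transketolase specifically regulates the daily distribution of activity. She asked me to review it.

The claim is premature. Unrelated proteins under tim-Gal4 can also change the day/night split with period and rhythm strength preserved. Her outcrossed parents produce no driven protein, so repeating that comparison cannot exclude this explanation.

She should run transketolase, lacZ and luciferase together under tim-Gal4, with matched backgrounds and copy numbers and every parental control. She should then compare each fly's (day − night)/(day + night) activity across genotypes by ANOVA with Tukey's test. "Specifically" is justified only if transketolase consistently stands apart from both unrelated proteins and its parents. Meanwhile, the draft should leave specificity open.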